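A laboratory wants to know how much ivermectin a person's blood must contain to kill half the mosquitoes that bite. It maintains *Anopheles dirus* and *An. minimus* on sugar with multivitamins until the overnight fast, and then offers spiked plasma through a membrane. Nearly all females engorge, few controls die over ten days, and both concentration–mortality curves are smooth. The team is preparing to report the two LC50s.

**1. Do these values describe what happens after a blood meal?**

They cannot be assumed to. Plasma makes a given ivermectin concentration less lethal to *An. dirus*, raising its LC50, and more lethal to *An. minimus*, lowering its LC50. Even the direction of the error therefore cannot be transferred between species. Controls contain no drug, so they give no warning.

**2. What does the adult diet contribute?**

Vitamins continued until the fast substantially inflate the *An. dirus* LC50, although no such shift is known in *An. minimus*. A short early supplement avoids most of that inflation and seems to reduce background deaths, though the evidence for better survival is thin.

**3. How should the assay be repeated?**

The team should spike fresh whole blood, since thawed blood is mostly refused. Adults should receive 5% multivitamin syrup with 5% sucrose for their first 48 hours and 10% sucrose thereafter, apart from 16–20 hours on water before feeding. A sucrose-only group from the same cohort will show whether the supplement keeps baseline mortality low without appreciably changing either LC50.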